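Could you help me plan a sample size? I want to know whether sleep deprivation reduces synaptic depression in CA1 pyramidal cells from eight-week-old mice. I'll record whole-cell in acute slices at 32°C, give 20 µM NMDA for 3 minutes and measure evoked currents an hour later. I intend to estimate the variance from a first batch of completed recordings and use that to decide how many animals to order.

The usual route is to wash out the NMDA and calculate from whichever recordings last the hour. Its flaw is that, in practice, this pulse leaves some of these neurons irreversibly depolarized. Your variance and effect size could then describe only resistant cells, and you would underestimate the recordings needed.

Fix the induction before collecting that batch. Go straight from NMDA into 100 µM APV, an NMDA receptor antagonist, for 5 minutes. Keep 1.3 mM Mg²⁺ and 1 mM ascorbate in the artificial cerebrospinal fluid throughout. Depression still develops, typically by around 30%. Include time-matched APV-only recordings from both rested and deprived mice.

Whether this loses fewer cells than washing alone, or changes the amount of depression, hasn't been measured, so take both your variance and your completion rate from the new protocol. Count failures in every group. If they persist, soften the pulse and verify that it still depresses responses.

Then calculate the animals needed, allowing for cells sharing a mouse, and divide the required recordings by the completion rate to budget your attempts.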